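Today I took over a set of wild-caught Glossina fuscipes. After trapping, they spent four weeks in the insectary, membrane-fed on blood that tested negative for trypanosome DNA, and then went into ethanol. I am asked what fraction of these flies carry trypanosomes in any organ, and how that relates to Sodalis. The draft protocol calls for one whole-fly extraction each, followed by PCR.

A hasty count of whole-fly positives can mistake swallowed parasites for infections, so I should check whether that could happen here. It arises in flies preserved at the trap, since DNA from an infected meal reportedly stays up to eight days in the abdomen and about a day in the head. For those I would use head plus proboscis, which picks up Sodalis, T. vivax, T. congolense and even T. brucei.

These flies, however, have had only clean blood for 28 days. The eight-day figure is tentative, but their last possible infected meal lies more than three times that far back. A trypanosome signal now points to an infection that persisted. Dropping the abdomen would just lose midgut infections that I have been asked to count.

I will extract whole flies as drafted, run the ITS1 and haemolysin assays, confirm negatives with a tsetse PCR and sequence representative positives. Then I will fit a logistic regression for each trypanosome species on Sodalis, sex, age and source population, noting that the results describe flies that survived captivity.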